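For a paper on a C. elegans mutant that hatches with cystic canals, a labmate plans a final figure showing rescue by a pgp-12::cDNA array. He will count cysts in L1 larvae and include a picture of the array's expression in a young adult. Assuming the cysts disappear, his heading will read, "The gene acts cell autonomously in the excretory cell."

That heading outruns the experiment. The cysts develop before hatching, when existing pgp-12 and glt-3 reporters are also expressed in other tissues, perhaps owing to how the transgenes were built. Other cells could therefore provide the rescue, and an adult picture would miss them.

He should follow a matched reporter through whole embryos while the gene acts. If expression is broader, he should repeat the rescue with the 785 bp T28H11.8 promoter, checked likewise. For this draft, change the heading to "Rescue is consistent with action in the excretory cell."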